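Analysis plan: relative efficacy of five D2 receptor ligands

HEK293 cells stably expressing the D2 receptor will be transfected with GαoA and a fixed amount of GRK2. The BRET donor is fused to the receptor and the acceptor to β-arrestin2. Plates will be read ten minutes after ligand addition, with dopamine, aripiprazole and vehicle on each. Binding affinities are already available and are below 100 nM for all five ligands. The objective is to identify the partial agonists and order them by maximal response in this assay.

The primary endpoint will be the fitted maximum relative to dopamine. This endpoint can fail when BRET reports Gβγ release from GαoA, because spare receptors allow very weak agonists to drive that sensor to its ceiling. Here the donor and acceptor report arrestin binding directly to the receptor. That signal has little amplification, and coexpressing GαoA does not make it a G protein readout. Standard plateau comparisons therefore apply.

Responses will be corrected for vehicle and expressed as percentages of the same plate's dopamine maximum. Each independent experiment, covering concentrations A up to 10 µM, will be fitted to Y = Emax × A^h / (EC50^h + A^h), where h is the slope and Emax is unconstrained.

Ligands will be ordered by mean Emax. A ligand will be classed as partial if its 95% confidence interval lies above zero and below 100%. Conclusions will concern arrestin recruitment only.

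Because findings on D2 assay behaviour are not uniform across laboratories, the analyst should confirm during routine quality control that aripiprazole remains well below dopamine.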